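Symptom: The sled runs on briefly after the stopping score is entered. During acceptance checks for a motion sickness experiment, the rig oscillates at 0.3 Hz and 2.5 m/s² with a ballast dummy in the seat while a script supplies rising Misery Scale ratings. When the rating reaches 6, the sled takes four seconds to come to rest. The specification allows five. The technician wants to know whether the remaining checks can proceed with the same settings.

Most people would first compare the delay with the controller's programmed deceleration ramp, and that is the right thing to do. Confirm in the log that the stop command was issued when the 6 arrived. Subtract that timestamp from the time at which motion ceased, and check the result against the specification. Repeat with a script that jumps from 5 to 7, to make sure that any score at or above the threshold triggers the stop. If these checks pass, record the run-on as normal braking and continue.

The choice of 6 becomes a concern when a person is undergoing prolonged sickening motion. Mild nausea can then give way to vomiting so quickly that even prompt braking may not prevent it, and a protocol for volunteers must either end earlier or provide for that outcome.

Here the seat holds ballast and the scores come from a file, so nobody can become ill. The number is simply a trigger value. These runs need no lower threshold, recovery observation or cleaning allowance.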